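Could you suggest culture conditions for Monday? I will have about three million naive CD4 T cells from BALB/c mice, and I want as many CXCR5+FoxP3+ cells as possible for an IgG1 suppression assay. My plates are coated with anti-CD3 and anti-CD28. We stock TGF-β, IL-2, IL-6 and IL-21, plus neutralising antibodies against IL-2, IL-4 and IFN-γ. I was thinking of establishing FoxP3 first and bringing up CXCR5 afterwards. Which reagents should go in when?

TGF-β induces both FoxP3 and CXCR5 in freshly activated naive mouse cells, so you need only one stage. Add it at seeding, starting at 5 ng/mL, with anti-IFN-γ and anti-IL-4 at 10 µg/mL each. Leave your other reagents out. The cells make enough IL-2 to support FoxP3, and extra IL-2 suppresses CXCR5. Anti-IL-2 or IL-6 plus IL-21 would cost you FoxP3, even after induction. Sort on day 3.5 without replating. Expect roughly 40% double-positives, but check by intracellular staining, as that estimate rests on one laboratory's experience.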